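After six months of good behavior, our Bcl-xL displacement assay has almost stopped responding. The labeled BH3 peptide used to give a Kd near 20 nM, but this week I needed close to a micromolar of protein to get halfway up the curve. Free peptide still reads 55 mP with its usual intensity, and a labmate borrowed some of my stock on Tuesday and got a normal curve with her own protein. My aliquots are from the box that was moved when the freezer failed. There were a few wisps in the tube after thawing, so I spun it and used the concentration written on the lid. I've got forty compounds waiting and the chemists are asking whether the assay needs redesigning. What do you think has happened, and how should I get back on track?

Your Bcl-xL most likely denatured and aggregated when the freezer failed, so the assay shouldn't need redesigning. The wisps were probably protein, making the concentration on the lid wrong after spinning. Your normal free signal and your labmate's curve largely clear the peptide.

Measure the supernatant's A280, then titrate it beside Bcl-xL that avoided the thaw, using fresh buffer. If correcting the concentration restores 20 nM, you mainly lost soluble protein. Otherwise, much of what remains is inactive. Either way, with a roughly fiftyfold shift, I'd replace it by purifying, borrowing or buying more, and freeze single-use aliquots in two freezers.

Tell the chemists you'll run their forty compounds once the new batch reproduces your usual Kd and reference inhibitor IC50.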